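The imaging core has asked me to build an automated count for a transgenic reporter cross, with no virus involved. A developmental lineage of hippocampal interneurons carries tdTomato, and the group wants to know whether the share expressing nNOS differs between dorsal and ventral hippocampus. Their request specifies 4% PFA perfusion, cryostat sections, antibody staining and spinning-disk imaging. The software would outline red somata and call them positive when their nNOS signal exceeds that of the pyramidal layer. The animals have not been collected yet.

My biggest decision comes before any imaging. Standard 4% PFA can make nNOS inaccessible to antibody however the reporter was introduced. I might lose something like half the positives, and software cannot restore them. If one region expresses more weakly, it could appear to have fewer nNOS cells. I therefore need to reduce concentration as well as time.

1. I will use 1% PFA in 0.1 M phosphate buffer, pH 7.4, and cancel the 4% perfusion.
2. For a pilot, I will decapitate deeply anesthetized mice and immerse dorsal and ventral blocks at 4°C for one, two or four hours. Those are starting guesses. I will adopt the shortest giving sound morphology and tdTomato signal at every depth.
3. I will fix companion blocks in 4% for the same staining batch. Evidence for the gain is narrow, and this lineage or antibody might show little difference.
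4. I will wash the blocks promptly, cryoprotect and freeze them, and cut at about 50 µm, handling the soft tissue gently.
5. I will keep the animals' stimulation history alike, because recent activation may alter staining.
6. I will replace the proposed threshold. Lightly fixed pyramidal cells show nNOS themselves, so using them as a blank would discard real positives. Identically processed knockout tissue would be a better reference, if available.
7. I will score thin optical planes, since projections could place a stained pyramidal dendrite over a negative red soma. I will audit a subset by eye, inspecting labeled processes too.
8. For each animal and region, I will compute 100 × double-positive somata / all tdTomato somata.

My report will give the fixation beside each percentage and describe the values as minimum estimates, because a soma outline misses cells that stain only in their processes. If the group also wants fine morphology or other antigens, those may require separate, more firmly fixed tissue.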